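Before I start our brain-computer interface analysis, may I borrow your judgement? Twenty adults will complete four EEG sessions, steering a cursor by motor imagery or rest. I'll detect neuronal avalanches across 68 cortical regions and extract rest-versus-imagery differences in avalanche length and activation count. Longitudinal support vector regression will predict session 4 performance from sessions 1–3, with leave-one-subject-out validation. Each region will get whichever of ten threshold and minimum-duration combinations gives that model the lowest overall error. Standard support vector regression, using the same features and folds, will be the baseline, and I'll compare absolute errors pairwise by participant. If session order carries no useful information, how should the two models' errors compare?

Suppose the longitudinal model wins convincingly even though session order is uninformative. Shared features, identical folds and paired errors would all look fair, so the fault would have to lie before the comparison. It lies in choosing each region's avalanche settings by the longitudinal model's overall error. That error includes every held-out participant's session 4 outcome, so the test data have helped to select the features.

The effect is likely to be substantial. Ten options in each of 68 regions provide ample freedom to fit noise in only twenty outcomes. Standard regression may inherit some of this optimism because it uses the same features, but those features were chosen to suit the longitudinal model. A paired test cannot distinguish that advantage from a real one.

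The longitudinal model should therefore show lower errors, possibly significantly lower, even if order carries no information. A fair comparison requires selecting the settings within each training set of nineteen participants, separately for each model, or fixing them in advance. The longitudinal model should then have no advantage attributable to order. Shuffling sessions 1–3 within participants and rerunning the whole procedure, including selection, would test directly whether order contributes.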